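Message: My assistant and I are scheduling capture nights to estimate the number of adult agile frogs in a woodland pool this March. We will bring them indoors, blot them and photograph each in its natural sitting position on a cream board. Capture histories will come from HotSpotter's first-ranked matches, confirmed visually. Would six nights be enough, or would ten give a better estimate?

Reply: Before choosing, consider that every night will rely on the same way of recognising animals. Repetition shrinks sampling error, but it won't cure a consistent failure of recognition. Such failures arise whenever a program is given images in which temporary shading competes with permanent pattern, or in which different parts of the pattern are showing.

In your pictures, muscles and skin bumps will provide the shading, and folded hind legs will do the hiding. Each missed recapture both removes a repeat and adds an imaginary frog. Ten nights could simply give you a narrower interval around an overestimate.

Spend the effort first on photographing the frogs submerged and restrained. Water largely eliminates the shadows and sheen, while restraint presents the same leg markings every time. Rinse each frog separately. Your assistant should then hold its ankles and briefly cover it with clean water in an unpatterned container, easing the legs backwards without twisting or pulling them straight. Shoot perpendicular to the back, under an umbrella and without flash, and change the water when bubbles or debris appear. Check the ranking of some verified recaptures, then use the recapture rate from your first three nights to choose between six and ten.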